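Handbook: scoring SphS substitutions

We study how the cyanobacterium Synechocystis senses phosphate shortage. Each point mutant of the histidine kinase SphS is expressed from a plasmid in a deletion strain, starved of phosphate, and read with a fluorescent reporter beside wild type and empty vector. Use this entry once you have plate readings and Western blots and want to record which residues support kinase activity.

1. Record normally fluorescent mutants as unresolved. A badly weakened kinase may still switch the reporter fully on, and neither blots nor extra plates will reveal that.

2. Purify those variants first and measure autophosphorylation, because this decides the call. Include wild type and, for background, a mutant with alanine replacing the phosphoaccepting histidine.

3. Run a wild-type time course and choose times in its linear range, since slow enzymes can catch up later.

4. Incubate equal protein amounts with [γ-32P]ATP and run SDS-PAGE. Quantify label by autoradiography and protein by Coomassie staining to correct for loading. Repeat at least three times.

5. Plot background-subtracted label per protein against time. Divide each mutant's slope by the wild-type slope to obtain relative activity.

6. Set a cutoff outside the scatter among wild-type preparations. One half is a reasonable, arbitrary start. Normally fluorescent mutants below it are "important, masked in vivo," and those above it are "unimportant under these conditions." A confidence interval spanning it leaves the call open.

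7. Check weak variants by size-exclusion chromatography, because aggregation can mimic a catalytic defect.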